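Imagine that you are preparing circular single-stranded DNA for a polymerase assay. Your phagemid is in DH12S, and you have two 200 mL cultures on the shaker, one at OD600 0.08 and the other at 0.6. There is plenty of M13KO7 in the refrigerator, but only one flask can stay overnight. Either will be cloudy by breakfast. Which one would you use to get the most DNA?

Take the denser one, add three to five phage per cell, and keep it at that volume. The thin culture is tempting because it has more divisions ahead, but with this pairing, your return depends on how many cells you infect at the start. Expect several times less from it, even with extra helper. And resist stretching an infected culture with fresh medium, because you can lose the entire yield. Labs do not all agree here, so check yours. Hold phage per cell constant, vary density and dilution, and compare the packaged DNA by electrophoresis.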